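An effect can be erased while an experiment is still running.

After a gene needed by mouse sperm precursors is deleted, cells lose its protein within days and then die. Later samples consist largely of cells that escaped deletion, so a successful knockout looks inefficient.

In fish tanks, low antibiotic doses shift the water's bacteria, but the water can resemble controls soon after dosing ends, possibly because water exchange removes drugs and bacteria. Fish skin can remain altered. In both cases, the evidence leaves before a late sample is taken.

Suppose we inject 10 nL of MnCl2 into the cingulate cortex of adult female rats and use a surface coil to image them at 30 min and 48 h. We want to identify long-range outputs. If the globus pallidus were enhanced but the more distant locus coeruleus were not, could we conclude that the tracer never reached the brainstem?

This design leaves two days unwatched after a brief input, ample time for a response to come and go. Brainstem manganese could disappear as the deficient cells do, though by clearance, while the pallidum holds its signal as the skin does. We might then deny a real projection.

In mice, distance predicts timing poorly. The locus coeruleus enhances by 6 h and fades by 24 h, probably as the source empties, while the nearer pallidum and substantia nigra keep gaining, possibly through relays. For the larger rat brain this is only a suspicion, so run a pilot before interpreting a blank.

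1. Scan before injection and at 30 min, 6 h, 16 h, 24 h and 48 h.
2. Align and normalize the images, and express regional gains relative to 30 min.
3. Check whether the injection site fades, and inspect the fourth ventricle for spillover.
4. Choose each target's scan time from its own curve.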